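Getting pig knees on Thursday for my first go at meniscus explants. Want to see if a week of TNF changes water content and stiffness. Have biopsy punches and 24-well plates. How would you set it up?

I'd compare TNF with untreated explants from the same knee, plus a fresh day zero group, because meniscus can swell in medium alone.

1. Get closed joints from the day's slaughter, ideally from five or six pigs. The animal is your replicate, though three is fine for a pilot.
2. Open them aseptically and take vertical 4 mm cores from the same middle to outer zone of the medial meniscus. Remove the surface and trim to 2 mm with parallel faces. Aim for three per group per knee, plus spares.
3. Blot consistently, weigh and measure thickness before any soaking. Dry some day zero cores immediately for water content and test others for stiffness.
4. Wash the rest in PBS with antibiotics. Culture one per well in 1 mL DMEM with ITS, 50 µg/mL ascorbate-2-phosphate and antibiotic/antimycotic at 37°C and 5% CO2. Resting them until Monday, with a Friday medium change, lets the cutting response settle.
5. Reweigh, then give 0, 10 or 100 ng/mL porcine TNF for seven days, replacing it every two or three days. If tissue is short, drop the low dose. Freeze the spent medium.
6. Remeasure dimensions and test in unconfined compression in PBS. Use a small contact load, then 5, 10 and 15% strain, relaxing to a plateau at each (often 15 to 30 minutes), to get equilibrium modulus. Indentation is better if you want to keep the native surface.
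7. Use separate cores for water content if possible. Weigh them straight from culture, freeze-dry or dry at 60°C to constant mass, then digest with papain for GAG.

Check viability on a spare, and assay the medium for GAG and nitrite, which can show that TNF worked even if stiffness hasn't changed in a week. Meniscus blunts punches quickly, so have plenty, and make a trimming jig from two razor blades and a 2 mm spacer before Thursday.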